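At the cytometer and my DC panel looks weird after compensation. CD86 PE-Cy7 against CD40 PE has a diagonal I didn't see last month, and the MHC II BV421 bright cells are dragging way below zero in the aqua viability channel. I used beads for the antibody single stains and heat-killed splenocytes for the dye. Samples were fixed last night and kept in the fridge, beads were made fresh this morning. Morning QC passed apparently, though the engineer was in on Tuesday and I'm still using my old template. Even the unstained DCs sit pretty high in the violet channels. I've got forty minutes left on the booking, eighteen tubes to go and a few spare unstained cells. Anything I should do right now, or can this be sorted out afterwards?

Compensation can be fixed afterwards, but off-scale signals can't, so spend five minutes checking voltages and then run your tubes.

1. Briefly run your brightest sample. The service may have shifted sensitivity despite the QC pass, so check that BV421, aqua, PE and PE-Cy7 are on scale and within the linear range, in the single stains too. If so, leave the voltages alone. Otherwise, lower the offending one now and rerun the controls at that setting.
2. Record your spare unstained cells at the final settings. DCs are autofluorescent in violet, especially after fixation, so don't turn the voltage down just to put them near zero.
3. Run all eighteen without further changes, allowing about ninety seconds each. FCS files normally retain the uncompensated data.
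4. Use any remaining time to make sure every single stain is saved at those settings, and keep the leftovers cold and dark.

The diagonal is most likely PE-Cy7 degradation after fixation and overnight storage, which puts extra signal into PE that fresh beads won't correct. Stain beads from the same antibody vials, fix and store them as you did the samples, and run them tomorrow at today's settings. That should give a closer matrix, though CD40 and CD86 also rise together biologically.

The negative aqua suggests BV421 is overcompensated. First check that the template isn't applying last month's matrix. Then recalculate using negative beads for the antibodies and unstained heat-killed splenocytes for aqua, rather than DCs as a universal negative. The BV421 control should be at least as bright as your DCs, so use MHC II single-stained cells if the beads fall short. A downward bend means overcompensation, whereas a symmetrical fan is normal spreading that you can gate around.

If the diagonal persists, treat today's CD40 values cautiously. Next time, fix for 15 to 20 minutes, wash into buffer, treat controls identically and include a PE FMO.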